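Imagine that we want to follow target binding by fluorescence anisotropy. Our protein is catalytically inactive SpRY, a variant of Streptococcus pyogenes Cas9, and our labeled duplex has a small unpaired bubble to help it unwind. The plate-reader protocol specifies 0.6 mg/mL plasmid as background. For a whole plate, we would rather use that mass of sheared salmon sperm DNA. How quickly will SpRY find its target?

Before you ask how quickly, ask how much gets bound. Salmon DNA interferes with SpRY more than an equal mass of plasmid does, even when the target is easy to unwind. In cleavage assays at this dose, it is the difference between slow cutting and no detectable product. My own hunch is that all those varied sequences and loose ends give the protein more places to sit.

Now think about your software. If it stretches every trace from zero to one, a little binding looks like complete binding.

So start with three sets of wells: no background, plasmid and your salmon stock, with the two DNAs at equal mass. Use free and fully bound probe controls to convert anisotropy to the fraction of all target bound. Follow it for two hours, including readings near one and ten minutes, and fit amplitude as well as rate. If the traces disagree or lie flat, I would try each DNA separately at 0.2, 0.05 and 0.01 mg/mL. We will fill the plate only at a salmon DNA dose that gives measurable binding.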